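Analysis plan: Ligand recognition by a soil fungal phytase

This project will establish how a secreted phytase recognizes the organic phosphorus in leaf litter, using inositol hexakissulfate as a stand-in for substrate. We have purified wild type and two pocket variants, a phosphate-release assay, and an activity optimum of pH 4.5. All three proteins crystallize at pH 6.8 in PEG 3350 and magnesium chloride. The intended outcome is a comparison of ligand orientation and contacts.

Inhibition profile. Soaking pH will be chosen from inhibition data, as this choice is the most likely to determine success. Sulfated analogues can vary about a hundredfold in potency over two to three pH units, so defaulting to mother liquor or the activity optimum risks empty sites. For each protein, we will determine IC50 at several values between pH 6.8 and 2.5, using a single substrate concentration, [S].

Expected occupancy. We will measure Km at every pH and, provided inhibition is competitive, compute Ki = IC50/(1 + [S]/Km). The fraction [L]/([L] + Ki), with [L] the inhibitor concentration, will be treated as optimistic because it ignores competing ions and crystal packing.

Transfer. Growth conditions will remain unchanged. Unless binding is already tight there, crystals will be moved to the most inhibitory pH compatible with diffraction. Solutions will be freshly made and strongly buffered against carryover and the ligand itself.

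Soaking. Inhibitor will be close to its solubility limit. Should pH 3.0 be selected, we will begin with 0.6 M glycine, 20% PEG 3350, 20% glycerol and 9 mM inhibitor, taken from a 30 mM stock warmed to 42 °C. Soaks will last 10–25 minutes at 16 °C.

Cryoprotection. PEG will rise to 22% and glycerol to 30%, with pH, buffer and inhibitor held constant. Loss of diffraction will prompt shorter soaks or stepwise pH changes.

Acceptance. Contacts will be compared only where omit maps show the full ligand and the axial sulfate fixes its orientation. A solitary tetrahedral peak will be treated as probable phosphate or sulfate. Vacant sites will trigger a review of pH ahead of extended soaking or cocrystallization.

Limitations. Support for this procedure is slim, and transfer also removes the growth salt. We will credit any improvement to pH only after checking a matching magnesium-free soak at pH 6.8.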